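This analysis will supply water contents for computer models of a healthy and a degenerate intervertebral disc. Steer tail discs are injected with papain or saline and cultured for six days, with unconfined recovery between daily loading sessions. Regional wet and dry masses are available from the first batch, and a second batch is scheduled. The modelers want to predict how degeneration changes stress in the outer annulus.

Healthy inputs will come from day 0 discs, randomized from each second-batch tail and sampled at dissection. Saline controls are unsuitable because their outer annulus can swell in culture, making papain tissue look dehydrated while near native hydration. We will calculate water (%) = 100 × (wet − dry)/wet and compare all three groups by region, accounting for animal. The degenerate model will include water loss only where papain falls below day 0. Because swelling varies between laboratories, the analyst must check saline minus day 0 before releasing inputs.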